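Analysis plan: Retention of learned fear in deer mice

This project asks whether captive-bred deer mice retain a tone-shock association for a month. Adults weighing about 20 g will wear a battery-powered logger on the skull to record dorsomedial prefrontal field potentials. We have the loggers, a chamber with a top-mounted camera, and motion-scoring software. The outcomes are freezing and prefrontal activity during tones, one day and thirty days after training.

Taking low motion as freezing could make a resting animal appear to remember. A burdened animal may set its logger against the floor or wall, with its nose lowered or head tipped, and neither software nor observers can then separate rest from freezing. Discarding those bouts would also discard real fear. The evidence is anecdotal and comes from laboratory mice, with no established safe load or benefit of habituation.

1. We will weigh everything on the skull, including battery, connector, and cement, and make it as light, low, and centered as possible.

2. The main cohort will wait for a pilot, which is the decisive step. Habituated, unconditioned animals will be filmed from above and from the side for a complete session, with and without loggers. We will measure locomotion, immobility, and propping.

3. If loggers produce propping or raise immobility beyond its variation between days, we will reduce or support the load and pilot again.

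4. Once posture is normal, we will calibrate the software and verify that, after training, immobility is low at baseline and climbs with the tone. Ambiguous time will be listed separately, and conclusions tested under both classifications.

5. If ambiguity is still common, we will report no freezing from recorded animals. A logger-free cohort on the same protocol will provide it. Recordings will be compared between tones and baseline, at the cost of alignment to individual bouts.

6. As a secondary analysis, we will apply a zero-phase 2–6 Hz filter to the field potential and take the Hilbert amplitude envelope. Episodes will be marked where it exceeds the median plus one median absolute deviation, both taken from the baseline before the first tone. We will require a distinct spectral peak and a rise in 2–6 Hz power divided by 1–100 Hz power during conditioned tones, particularly as this species may differ. These 4 Hz episodes will be reported as a neural state. They are not a validated freezing detector, and using them to claim prefrontal encoding of freezing would be circular.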